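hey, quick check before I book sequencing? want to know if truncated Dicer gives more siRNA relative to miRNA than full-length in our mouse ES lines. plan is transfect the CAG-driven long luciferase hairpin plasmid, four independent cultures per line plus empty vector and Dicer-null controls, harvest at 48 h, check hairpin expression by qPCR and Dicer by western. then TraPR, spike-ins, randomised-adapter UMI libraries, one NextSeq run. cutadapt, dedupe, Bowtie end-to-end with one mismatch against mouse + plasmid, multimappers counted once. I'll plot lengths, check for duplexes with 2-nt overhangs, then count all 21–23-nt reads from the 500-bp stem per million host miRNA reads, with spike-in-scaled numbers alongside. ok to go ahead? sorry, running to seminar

Starting at the plasmid, I can see the two lines taking up or expressing different amounts of hairpin, which would change siRNA output without any difference in the enzyme. Your qPCR and Dicer western should reveal a large imbalance in substrate or protein, so that is reasonably covered.

The transcript can also be chewed up by other nucleases, and some fragments will happen to be 21–23 nt long. In total RNA libraries, that would make me wary of counting everything in the window. But TraPR enriches for Argonaute-loaded RNA and leaves most free debris on the column. The Dicer-null cultures show what gets through regardless, while the length profile and 2-nt overhangs test for real dicing. You will lose unloaded siRNAs and most passenger strands, but miRNAs face the same selection, so the ratio fairly describes the loaded pool.

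Then I wonder which real siRNAs might vanish during library preparation or mapping. Randomised adapters reduce ligation bias, and UMIs stop deduplication from collapsing distinct molecules from such a short stem. Stem reads can match both hairpin arms, but counting multimappers once neither discards nor doubles them. ADAR editing or untemplated tailing could push some reads beyond one mismatch. However, singly altered reads still map, heavily edited duplexes are poorer Dicer substrates anyway, and both lines express the same hairpin in the same cell type. I would expect a modest undercount, with little reason for it to create a substantial difference between lines.

Finally, truncating Dicer could lower miRNA levels and raise the ratio without any extra siRNA. Your question is explicitly about siRNA relative to miRNA, and the spike-in-scaled numbers will help show which side moved, although spikes added after TraPR cannot report column recovery.

I am fairly confident that the remaining risks are small for the comparison you want. Go ahead and book the sequencing as planned.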